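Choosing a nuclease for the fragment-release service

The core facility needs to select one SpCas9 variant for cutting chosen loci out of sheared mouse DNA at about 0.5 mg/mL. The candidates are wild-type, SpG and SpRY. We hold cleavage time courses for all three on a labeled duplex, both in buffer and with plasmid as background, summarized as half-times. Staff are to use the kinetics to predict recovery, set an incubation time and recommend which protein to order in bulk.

Recovery depends on how high the cleavage curve rises, which a half-time does not tell you. Plasmid results can also be far too optimistic. Near our working load, sheared genomic DNA can leave wild-type cutting quickly but finishing only about a fifth of the target, while PAM-relaxed variants may yield nothing detectable.

1. Determine each protein's active fraction from the endpoint of a 1:1 reaction with target. A half-active stock has less reserve against trapping than its label suggests.
2. Titrate the sheared mouse DNA itself at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL, with 100 nM ribonucleoprotein and 10 nM labeled target. Keep any plasmid series separate. This step matters most, because matching mass does not match inhibition.
3. Combine target and background before adding enzyme, so that it meets both together, as it will in a sample.
4. Quench aliquots from seconds to two hours. Early points reveal a quickly reached plateau. When a trace is flat, lower the DNA load before lengthening the run.
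5. Fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), with Y as cleaved over total target. Use one term if the second is poorly determined. Leave amplitudes free, because endpoint normalization makes poor recovery look complete. Record flat traces as below detection.
6. Compare rates at a load where all three give product, but estimate the cleavage yield from Y at the intended load and time. If the plateau is too low, test a more dilute sample.
7. Repeat with a second guide, and run a gel shift with catalytically inactive protein. Lower target occupancy supports sequestration by the background.

Order only after a candidate gives enough product under service conditions. The rough expectations above rest on sheared salmon DNA and a single plasmid, and their cause is unresolved, so the mouse DNA titration decides the purchase.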